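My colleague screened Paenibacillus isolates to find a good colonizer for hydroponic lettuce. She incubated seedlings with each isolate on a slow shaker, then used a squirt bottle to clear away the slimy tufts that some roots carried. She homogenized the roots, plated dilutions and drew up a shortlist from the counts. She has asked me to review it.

The shortlist may exclude good colonizers, because the tufts were probably living biofilm that never reached the plates. I recommend replacing the squirting with two gentle dips, and comparing pictures from before and after them. She should also give each colonized seedling a sterile neighbor in fresh medium, shake gently for two days, and count the neighbor's root bacteria. Where the lists differ and much biomass visibly detaches, neighbor counts deserve more weight. Support for this comes from one Bacillus lineage, so her pictures must establish whether Paenibacillus sheds similarly.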